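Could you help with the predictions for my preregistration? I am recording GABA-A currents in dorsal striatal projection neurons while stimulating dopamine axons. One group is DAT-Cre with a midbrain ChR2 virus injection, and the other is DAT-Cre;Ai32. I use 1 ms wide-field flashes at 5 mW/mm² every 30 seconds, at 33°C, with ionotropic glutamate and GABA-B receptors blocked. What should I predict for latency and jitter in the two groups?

Register a longer mean latency in Ai32 and similarly low jitter in both groups. Presumably the reporter expresses less ChR2, so axons reach threshold later, but your flash should fire them at a consistent time. Scaling jitter up with latency would overestimate it, because SD(L + c) = SD(L) for a fixed delay c.

Measure flash-to-current latency L on individual sweeps, and calculate its mean and standard deviation per cell. Compare each separately with Mann–Whitney tests and confidence intervals. Write "no detectable jitter difference," since the evidence cannot exclude a small one.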